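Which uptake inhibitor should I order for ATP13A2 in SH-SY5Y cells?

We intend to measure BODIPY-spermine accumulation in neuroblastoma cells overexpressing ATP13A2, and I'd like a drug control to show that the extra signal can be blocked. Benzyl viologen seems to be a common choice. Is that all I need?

Test both benzyl viologen (1 mM, 90-minute pretreatment) and MGBG (10 µM, 30 minutes) against vehicle in wild-type and inactive-mutant overexpressers, with MCF7 cells to verify the stocks. In MCF10A cells overexpressing ATP13A4, only MGBG detectably lowers uptake, even though benzyl viologen works in MCF7. Your system could behave differently.

First require a clear gap between wild type and mutant with vehicle. Keep benzyl viologen if it narrows that gap without harming the cells. Choose MGBG if it alone does so. If neither does, base your conclusion on the mutant comparison.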